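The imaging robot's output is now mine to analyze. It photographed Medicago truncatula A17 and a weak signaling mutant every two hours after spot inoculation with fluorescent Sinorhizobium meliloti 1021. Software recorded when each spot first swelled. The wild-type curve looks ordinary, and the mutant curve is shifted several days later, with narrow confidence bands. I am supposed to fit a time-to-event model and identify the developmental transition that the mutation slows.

Curves like these arise from a plant and a bacterium together, and every frame here shows the same bacterium. Because 1021 is a relatively poor match for A17, it can stretch a weak mutant's wait for primordia while leaving the control curve unremarkable. Frequent imaging narrows my error bars without testing that possibility.

So I need another run, with both genotypes spotted with either 1021 or S. medicae WSM419 at equal density and plate positions randomized. My model will include a genotype-by-strain term for time to first swelling. If the mutant lags with both, I can attribute a delay to the allele on these plates. If the lag shrinks with WSM419, I must report its dependence on the partner.

Timely swelling would not prove normal infection, so I will inspect threads around day 3. I will also continue to about day 18 and record the pink fraction, in case a later problem emerges.

The precedent is slim and does not predict the size of any shift. For now I can write only that swelling was delayed with 1021, a suboptimal partner.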